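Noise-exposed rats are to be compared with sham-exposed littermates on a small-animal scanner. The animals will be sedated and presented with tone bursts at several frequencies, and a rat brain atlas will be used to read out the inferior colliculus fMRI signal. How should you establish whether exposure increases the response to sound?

Check whether the answer depends on the extraction. In humans with one-sided tinnitus, a collicular group difference can lose significance when outline and voxel selection change, probably chiefly through the outline. That makes it worth testing in rats.

Extract with the atlas and with individual tracings made blind to exposure, keeping the voxel rule and model identical. Then keep the outline and compare per-frequency voxels with one fixed set. Judge the differences by magnitude and confidence interval. Report an increase firmly if it survives both changes, and otherwise give all the estimates.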